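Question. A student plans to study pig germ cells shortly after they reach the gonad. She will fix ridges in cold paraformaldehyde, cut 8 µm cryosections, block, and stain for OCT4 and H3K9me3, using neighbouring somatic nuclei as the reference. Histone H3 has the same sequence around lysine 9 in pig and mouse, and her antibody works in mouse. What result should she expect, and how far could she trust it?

Model answer. One might doubt that the antibody will recognise pig histone, but the conserved target removes that objection.

The weaker point is the choice of reference, which belongs to another lineage than the cells under test. Immunostaining depends both on how much antigen is present and on how much remains detectable after handling. If the second quantity varies with cell type, an internal control can succeed while the test cells give a false negative.

The student should expect clear somatic foci, and may find faint or blank germ cells. Any such bias would exaggerate the difference and tempt her to announce that the pig germ line removes the mark. Whether pig cells are affected cannot be deduced, and has to be checked.

The grounds for checking come from mouse. At E11.5, routinely fixed germ cells can seem to have lost pericentric H3K9me3 that they actually retain, while somatic cells look normal. Altered epitope availability is a proposed explanation only. Additional fixation preserves the signal, so it is a better first test than antigen retrieval.

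She should divide consecutive sections between her original method and post-fixation for 30 minutes at 37 °C in 4% paraformaldehyde before blocking, and image both at identical settings. Foci that appear only after post-fixation would show that the blank was technical. A persistent blank would still need confirming in nuclear spreads of fresh pig gonadal cells before she could report loss.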